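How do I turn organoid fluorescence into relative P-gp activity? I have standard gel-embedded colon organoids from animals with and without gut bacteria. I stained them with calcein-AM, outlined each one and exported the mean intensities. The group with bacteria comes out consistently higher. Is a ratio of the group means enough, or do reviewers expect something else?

Best answer: Switch to a substrate that needs no enzymatic activation, such as rhodamine 123, on leak-checked insert monolayers. For each animal, calculate basolateral-to-apical permeability over apical-to-basolateral permeability, with and without tariquidar, and compare the inhibitor-sensitive part.

Your intensities cannot tell you whether P-gp went up or down. Gut bacteria can increase both the pump and the carboxylesterases that light up calcein-AM, so extra brightness can accompany extra pumping. Your outlines also include the lumen, where exported dye goes. Esterases are only a suspect so far, so compare hydrolysis in lysates containing equal protein.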